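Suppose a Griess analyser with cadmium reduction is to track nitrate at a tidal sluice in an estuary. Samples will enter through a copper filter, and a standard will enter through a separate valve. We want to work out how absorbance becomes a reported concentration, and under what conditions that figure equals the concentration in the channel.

Use an all-plastic intake with a polyethersulfone filter, because calibration cannot cancel a loss that affects only samples.

Let k be the blank-corrected absorbance per unit nitrate, neglecting background nitrite. A standard of concentration S gives absorbance kS. A sample of concentration C gives rkC, where r is the fraction of signal remaining after exposure to the intake. The instrument reports

S × rkC / (kS) = rC.

Calibration removes k but leaves r. With copper filters, r ranges from about 0.8 to well below a half in the one estuarine system where the field bias is established. The product rC still moves with the tide. Clean standards can give r = 1 even through copper, and r tends to fall as salinity rises, so neither a standard nor a fixed divisor recovers C.

For any essential copper part, including a guard, measure the same freshly collected site water through plastic, copper and plastic, in triplicate at both tidal extremes with realistic standing times. Once the first plastic reading matches an independent copper-free analysis,

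r = copper reading / first plastic reading.

If r falls below one beyond replicate scatter, remove the part and recheck recovery.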